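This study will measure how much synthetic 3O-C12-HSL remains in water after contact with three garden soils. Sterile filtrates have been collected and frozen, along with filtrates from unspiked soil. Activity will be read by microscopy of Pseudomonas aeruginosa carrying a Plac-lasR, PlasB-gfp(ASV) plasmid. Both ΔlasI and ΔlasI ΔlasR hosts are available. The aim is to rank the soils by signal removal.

We will use the ΔlasI host, because Plac-lasR alone may leave cells blind, mimicking complete removal. As reports are inconsistent, we will first check both hosts after six hours with solvent or 1 µM signal.

Standards in unspiked filtrate will run logarithmically from 1 nM to at least 10 µM, since 1 µM may not saturate. After confirming a plateau, we will add standards around the midpoint and interpolate sample intensities. Because GFP(ASV) may take about six hours to halve, cells will start uninduced and be followed at least that long.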